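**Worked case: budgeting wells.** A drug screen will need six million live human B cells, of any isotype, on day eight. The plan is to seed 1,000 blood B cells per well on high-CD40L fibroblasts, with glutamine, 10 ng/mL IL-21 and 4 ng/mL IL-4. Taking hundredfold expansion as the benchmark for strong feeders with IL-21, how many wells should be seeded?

Division gives sixty, but it applies a benchmark from one recipe to another containing an extra signal. Because stimuli can antagonise each other, even a supposedly supportive addition doesn't make the original yield a safe minimum.

The addition here is IL-4. In CD40L cultures with IL-21, it can depress survival and expansion even at 1 ng/mL, most severely on high-expressing feeders. Sixty wells would probably leave the screen well short of cells.

Correct the recipe before doing the arithmetic. The screen doesn't require IgE switching, so omit IL-4 and retain the IL-21. Next, measure day-eight live counts in a pilot with several donors, since hundredfold expansion represents the best cultures. Divide six million by the lowest donor's yield per well. If that were 75,000, for example, you would seed eighty wells, plus an allowance for harvesting losses, all without IL-4.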